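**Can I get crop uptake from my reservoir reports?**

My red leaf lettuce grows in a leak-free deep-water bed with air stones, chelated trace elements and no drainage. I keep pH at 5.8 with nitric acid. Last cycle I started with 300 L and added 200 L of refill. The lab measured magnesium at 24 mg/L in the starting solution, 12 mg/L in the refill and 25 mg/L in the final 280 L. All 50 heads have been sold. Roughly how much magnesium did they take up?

Most growers would subtract what was left from what was supplied, and for your question that is the right calculation.

The time to distrust it is when you are estimating manganese. In beds like yours, the plants may contain all the manganese that vanished from the water, or under half of it. Chelates, a pH of 5.8 and good agreement for other elements offer no guarantee, and you can't count on finding the rest in the roots. Manganese therefore calls for weighing and analyzing dried tissue. Failing that, its depletion is just an upper limit, and no set percentage will correct it.

Your reports are for magnesium. As with most nutrients, its loss from a closed reservoir normally tracks plant uptake to about 10%, so you can work straight from your numbers.

1. Work out the starting amount from the lab value. You had 300 L × 24 mg/L, or 7,200 mg.
2. Add the refill, which supplied 200 L × 12 mg/L, or 2,400 mg.
3. Count anything added for pH control. Nitric acid supplies no magnesium, so total input is 9,600 mg.
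4. Work out what remained, using the actual final volume. That is 280 L × 25 mg/L, or 7,000 mg.
5. Subtract to get 2,600 mg for the crop.
6. Divide by 50 to get 52 mg per plant.

I would quote that as roughly 50 mg of magnesium per plant, estimated from solution depletion. It covers the whole plant, including the roots.

Don't be put off by the concentration ending slightly higher than it began. Plants remove water as well as nutrients, and you were adding magnesium along the way, which is why the calculation uses masses. If you reuse the solution and the level keeps climbing over successive crops, trim the magnesium in your refill.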